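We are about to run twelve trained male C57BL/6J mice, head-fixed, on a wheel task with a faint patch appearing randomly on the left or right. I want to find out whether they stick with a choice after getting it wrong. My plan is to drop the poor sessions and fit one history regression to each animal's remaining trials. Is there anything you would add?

Even without poor sessions, that fit shows error repetition, likely because mice disengage for stretches and favour one side. Trials classed as engaged lean toward switching instead.

Estimate engagement on every trial, for example with a GLM-HMM, a hidden-state choice model, using stimulus and bias inputs. Take the steep psychometric state as engaged, refit within states with lags unchanged, and publish those weights with the pooled ones. Then analyse simulated mice with state changes but no history effects identically. Say your mice switch only if the effect exceeds what those simulations produce.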